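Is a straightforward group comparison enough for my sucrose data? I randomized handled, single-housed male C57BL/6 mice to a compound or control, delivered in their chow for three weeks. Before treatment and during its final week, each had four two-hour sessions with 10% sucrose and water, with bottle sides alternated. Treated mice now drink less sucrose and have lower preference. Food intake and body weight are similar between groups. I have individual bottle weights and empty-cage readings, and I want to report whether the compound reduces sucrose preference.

Yes, the usual comparison suits your experiment.

Short sucrose tests need extra preparation when mice receive an unfamiliar intraperitoneal injection just before the bottles go on. Even saline can then increase water drinking, which pulls preference down although sucrose consumption hardly moves. That situation calls for daily vehicle injections until water intake settles. Your compound arrived in the chow, so there was no injection to react to, and adding practice injections would serve no purpose.

You can analyze the data you already have as follows.

1. Convert each bottle's weight loss to a volume using the density of its liquid, and subtract the matching empty-cage loss. Apply the same rule for excluding obvious leaks to both groups.
2. For each session, calculate preference as 100 × sucrose / (sucrose + water).
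3. Average the four pretreatment sessions and the four treatment sessions separately for each animal. The mouse is your experimental unit, so repeated sessions do not increase the sample size.
4. Compare the groups with a linear model that predicts final preference from diet and pretreatment preference. Inspect the residuals, because percentages near 100 are often skewed, and use a permutation test if the assumptions look poor.
5. Report the adjusted group difference with its confidence interval. Show individual mice, and give sucrose and water volumes alongside preference, as you would for any two-bottle test.

If the estimate supports the decline you describe, conclude that the treatment reduced sucrose preference under these conditions. Sucrose intake itself fell, which is consistent with a weaker response to sweet reward, and the similar food intake and weight make a general loss of appetite less likely. As always, bottle choice alone cannot distinguish altered reward from altered taste, so word the interpretation accordingly.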